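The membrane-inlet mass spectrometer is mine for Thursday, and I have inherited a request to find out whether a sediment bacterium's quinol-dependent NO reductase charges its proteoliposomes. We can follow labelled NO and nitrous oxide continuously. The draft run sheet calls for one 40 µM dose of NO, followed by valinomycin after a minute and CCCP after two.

Before any vesicles go in, I must test the ionophores on detergent-solubilised enzyme. With no compartment to charge, a slowdown there cannot come from a gradient. I will run solvent, valinomycin, CCCP and the pair, keeping Thursday's donor and doses, and divide each rate by the solvent rate.

Valinomycin might cost around a third of the activity, although that expectation rests on a single enzyme. Such a loss could hide the gain from uncoupling, whichever detector I use, and the planned sequence would carry it into the CCCP reading.

If 10 µM CCCP proves harmless, it becomes my only uncoupler. One fresh aliquot gets CCCP, another gets solvent, and both run until the NO is exhausted.

The timed readings must go as well. They sample different substrate levels, and above about 20 µM NO the uncoupled enzyme may be held back most. I will use the NO channel to find where each run crosses 8 µM and divide the CCCP rate by the control rate there. Stimulation would support charging, pending donor controls.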